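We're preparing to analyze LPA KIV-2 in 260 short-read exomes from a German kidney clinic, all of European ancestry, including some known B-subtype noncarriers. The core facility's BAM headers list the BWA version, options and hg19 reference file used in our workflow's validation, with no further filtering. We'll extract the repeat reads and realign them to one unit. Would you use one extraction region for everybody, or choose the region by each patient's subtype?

Choose the region by subtype, working directly from the facility's BAMs. That choice, together with tight boundaries, improves accuracy at this locus.

Delivered BAMs become a problem when they come from a different alignment pipeline than the one a repeat workflow was validated on. Reads are picked by their mapped position, and any left behind are unavailable for realignment. Your headers show the validated aligner, version, options and reference, so these files are already the intended input. Remapping would spend 260 full alignments reproducing them.

You can proceed as follows.

1. Save the headers with your analysis records, so that the origin of the alignments is documented.
2. For each patient, count the LPA reads containing the workflow's signature motif for the B subtype.
3. Calculate the mean and standard deviation of that count among your known noncarriers. Your threshold is the mean plus 2 standard deviations.
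4. For patients above the threshold, extract the whole KIV-2 repeat. For patients below it, extract the repeat without the B unit's first exon. In both groups, stay within the strict repeat boundaries and leave the flanking kringles out.
5. Realign each extracted set to the single repeat unit, and call variants with the workflow's normal settings.

The motif suits your cohort's European ancestry, although it occasionally assigns a sample to the wrong group. Keep each patient's count and assignment beside the calls, so that you can revisit a surprising result from someone near the threshold.

A single region for everybody would be a little easier to script, but it would give up the benefit of matching the extraction to the subtype. Having the right genome alignment does not supply that benefit by itself.

Keep the BAMs you have, and run the subtype-specific extraction on all 260 patients.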